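When you measure the radiochemical purity of [⁶⁸Ga]Ga-citrate by radio-TLC on Whatman paper in aqueous acetate/acetic acid, free ⁶⁸Ga can split into two peaks. One stays near the origin, while the other runs near the front, where the product also runs. Any free gallium that travels there counts as product, so an impure batch could pass, and scanning the product alone would not reveal the error. Results differ between labs, so check for the split with your own materials.

The fast peak may be a gallium acetate complex, although spotting conditions or the paper grade could also explain it. The same check works whichever is right. Run generator eluate and product on separate strips, using your usual paper, buffer and spotting technique. If the eluate leaves nothing in the product region, keep your method. Run this check for other gallium tracers on paper in acetate too.

If any eluate activity runs in the product region, switch to iTLC-SG developed in 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water. This system separates the two cleanly, with free gallium near Rf 0.1 and product near 0.9. Divide the scan between your control peaks, around Rf 0.5, and calculate purity (%) = 100 × product counts / total strip counts.

One way to look for colloid is to develop a second iTLC-SG strip in acid-citrate-dextrose solution A. Free gallium and product both run to the front, so activity at the origin suggests colloid, though it is not established that this strip detects all of it.

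Other methods remain useful. Paper in acetone/glacial acetic acid (3:1) separates free gallium from product, as does iTLC-SG in methanol/acetic acid (9:1), so the split is no reason to abandon either. However, avoid paper in methanol/10% ammonium acetate (1:1), where the two run too close together to quantify. A batch that already fails on paper in aqueous acetate should still be rejected, because hidden free gallium can only make purity look better.

Before testing batches, run the eluate and product controls. If free gallium reaches the product region on paper, move to iTLC-SG in acetate and repeat both controls before trusting a purity figure.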